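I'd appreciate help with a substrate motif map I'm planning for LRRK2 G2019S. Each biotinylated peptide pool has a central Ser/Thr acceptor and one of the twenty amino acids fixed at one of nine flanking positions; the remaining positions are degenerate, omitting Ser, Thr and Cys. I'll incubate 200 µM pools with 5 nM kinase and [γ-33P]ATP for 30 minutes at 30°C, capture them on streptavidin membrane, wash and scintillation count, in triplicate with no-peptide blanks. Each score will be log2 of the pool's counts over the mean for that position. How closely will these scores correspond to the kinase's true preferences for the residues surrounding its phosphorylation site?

Suppose we finish with clean blanks and tight triplicates, yet the motif is wrong. Working backwards, we see that the counter measures phosphate anywhere on a captured peptide, while our score assumes it sits on the central residue. Omitting Ser and Thr from the degenerate positions protects that assumption, except in pools where we fix one of them as a flank.

How much could that second acceptor contribute? LRRK2 favours threonine over serine. If our centre is an equal mixture, only half the molecules in an ordinary pool carry the preferred acceptor, whereas every molecule in a fixed-Thr pool gains another. With comparable accessibility, we could get roughly two to three times the counts, or about 1 to 1.5 log2 units, without any recognition preference. The effect will vary with position because the extra site has different flanks, but it is large enough to rival real preferences. No-peptide blanks cannot reveal it.

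Does that spoil everything else through the mean? One threefold pool among twenty raises the mean by 10%, lowering the other scores by only about 0.14 and leaving their order intact.

We should therefore expect a useful map for most residues, but a misleading band of apparent threonine preference across many positions, with weaker inflation for serine. We should exclude both from the position means and the motif, and report their flanking effects as undetermined. To measure those effects, we can compare individual peptides with versions whose central acceptor is alanine, and locate the phosphate by mass spectrometry.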